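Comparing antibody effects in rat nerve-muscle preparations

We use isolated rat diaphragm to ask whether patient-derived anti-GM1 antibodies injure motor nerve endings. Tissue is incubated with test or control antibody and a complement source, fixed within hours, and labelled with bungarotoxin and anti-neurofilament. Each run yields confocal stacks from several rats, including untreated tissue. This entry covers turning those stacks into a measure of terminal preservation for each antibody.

1. Count a terminal as preserved only when its neurofilament forms continuous, well-defined branches. Call this normal, call disconnected pieces or puncta fragmented, and call background staining absent. Early complement injury can leave bright debris in place, so brightness or simple presence can make a damaging antibody appear harmless.

2. Before scoring test samples, compare known injured tissue with untreated tissue and fix a set of reference images. The basis for this approach is limited and comes from mice, so we must check how rat tissue behaves. If injury simply clears the stain, signal measurement will serve. Repeat this check after changing antibody, strain, dose or incubation time.

3. Code the stacks and select at least 100 endplates per rat for each condition, viewing bungarotoxin only. This keeps empty endplates in the sample and stops attractive terminals from being favoured.

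4. Classify by eye while still blinded, following each apparent interruption through the planes. Projection can merge separate pieces, and cutting can sever a healthy branch. Untreated tissue defines acceptable irregularity.

5. Work out 100 × normal / (normal + fragmented + absent) for each rat and condition, and use it as the primary outcome. Rats are the replicates, because endplates from one animal are not independent.

6. Tabulate all three classes, listing intensity and coverage afterwards. Readers can then distinguish breakup from clearance.

7. Require overwhelmingly normal scores in untreated tissue and agreement from a second blinded reader. Failure suggests handling damage or unclear criteria.

8. Compare scores with bound antibody, C3c, membrane attack complex and any contraction recordings. Unequal binding may explain unequal injury, and complement deposits with weakness should prompt a close look at shape even when signal is unchanged.

9. Record the finding as cytoskeletal injury, since an early sample cannot establish permanent denervation.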